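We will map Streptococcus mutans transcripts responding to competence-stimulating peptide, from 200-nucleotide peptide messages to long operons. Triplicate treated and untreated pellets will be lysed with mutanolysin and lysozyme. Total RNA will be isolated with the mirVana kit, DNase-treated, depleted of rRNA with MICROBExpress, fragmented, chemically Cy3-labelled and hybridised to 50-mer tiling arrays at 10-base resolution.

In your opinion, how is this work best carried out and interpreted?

The shortest messages deserve a moment's thought, since losing them during purification would make peptide genes look silent. Standard silica columns do recover RNA poorly below roughly 200 nucleotides. However, the mirVana total RNA procedure is designed to retain molecules as small as microRNAs, and MICROBExpress removes 16S and 23S rRNA by sequence-specific capture, so neither should selectively discard these messages. A 200-nucleotide transcript also spans roughly 15 overlapping probes, ample for detection.

The other steps suit the aim. Mutanolysin with lysozyme opens the streptococcal wall, DNase removes genomic background, and direct chemical labelling avoids reverse transcription artefacts. Fragmentation helps long and short transcripts hybridise comparably.

Carry out the work as planned, processing treated and untreated triplicates together. Normalise the arrays, define transcripts from runs of adjacent probes above background, and test treated against untreated signal with correction for multiple comparisons. Short peptide messages can be interpreted on the same footing as long operons, with boundaries placed to within a few tens of bases.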